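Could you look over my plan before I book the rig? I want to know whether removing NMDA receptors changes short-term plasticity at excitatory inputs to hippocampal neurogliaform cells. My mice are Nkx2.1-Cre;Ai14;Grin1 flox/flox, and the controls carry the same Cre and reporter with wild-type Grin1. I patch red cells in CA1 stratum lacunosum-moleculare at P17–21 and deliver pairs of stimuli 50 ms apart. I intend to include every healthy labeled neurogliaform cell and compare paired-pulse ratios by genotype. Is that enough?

Yes, a comparison by genotype suits this cross.

Grouping by fluorescence goes wrong when many labeled cells keep working receptors. That happens with the Htr3A-Cre BAC driver, where only about a quarter of labeled neurogliaform cells lose all synaptic NMDA current and pooling can halve an effect. You are using Nkx2.1-Cre, which gives nearly complete loss in its neurogliaform lineage with the same floxed allele. You can therefore treat your labeled mutant cells as one group.

I would proceed as follows.

1. Match the genotypes for age, interleave their recording days, and work blind to genotype where you can. Keep your present controls, because they sample the same lineage.

2. Identify neurogliaform cells by position, firing pattern and morphology, since this driver labels other interneurons too. Fix your limits for series resistance beforehand.

3. Block GABA receptors, hold at −70 mV, and deliver your stimulus pairs with consistent electrode placement. Average the sweeps, then divide the second response amplitude by the first.

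4. Document the knockout as you would for any line. In the first few cells of each genotype, finish by blocking AMPA receptors and stimulating at +50 mV. Expect an AP5-sensitive current in controls and essentially none in mutants.

5. Choose the sample size from the effect you want to detect and the variability of your measurement, with your normal allowance for failed recordings.

6. Compare paired-pulse ratios between genotypes using all cells that pass quality checks. Use animal means or a mixed model with mouse as a random effect, and report the difference with its confidence interval.

There is no need to sort the mutant cells by residual current or to book extra sessions to find affected ones. Go ahead as planned.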